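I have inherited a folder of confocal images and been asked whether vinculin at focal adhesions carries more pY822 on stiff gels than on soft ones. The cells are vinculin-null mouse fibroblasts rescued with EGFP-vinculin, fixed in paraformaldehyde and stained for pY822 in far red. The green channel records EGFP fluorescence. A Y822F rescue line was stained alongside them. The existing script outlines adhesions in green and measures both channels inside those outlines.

Could the green channel miss phosphorylated vinculin? That happens with V9131 and V4505 in fixed developing heart, where the antibodies fail to label cytoplasmic pY822 puncta, perhaps because their epitopes are hidden. Here, all the vinculin carries EGFP, and seeing it requires no antibody binding. I can therefore keep the script. I will outline adhesions in green, subtract background, using Y822F cells for the far-red baseline, and divide pY822 intensity by EGFP intensity. Then I will average per cell and compare this relative measure between gels across independent experiments.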